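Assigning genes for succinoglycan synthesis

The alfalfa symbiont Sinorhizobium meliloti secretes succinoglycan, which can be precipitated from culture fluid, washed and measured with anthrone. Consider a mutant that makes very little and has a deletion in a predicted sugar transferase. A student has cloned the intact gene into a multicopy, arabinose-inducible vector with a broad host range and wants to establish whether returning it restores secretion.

Measure cultures given no inducer, and treat them as a full test of the gene. Background transcription from many plasmid copies may meet the cell's needs, whereas induced excess can depress secretion as severely as the deletion. Induced cultures alone can therefore condemn the right gene.

Grow wild type and mutant, each with empty vector or clone, from uninduced starters. Use glucose-free medium with zero, full and preferably intermediate arabinose. Track growth, sample at equivalent phases, and express polymer per unit of cell density. At each dose, percent rescue is 100 × (mutant with clone − mutant with vector)/(wild type with vector − mutant with vector).

Repeatable rescue without inducer establishes complementation. If induction makes the wild type with the clone grow or secrete less than its vector control, disregard failure at that dose. If it stays healthy and rescue is partial, add more inducer, settling on the lowest adequate amount. Should every dose fail, try one copy with its own promoter.

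This behavior has little documentation, and some genes do need induction, so test both conditions in your organism.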